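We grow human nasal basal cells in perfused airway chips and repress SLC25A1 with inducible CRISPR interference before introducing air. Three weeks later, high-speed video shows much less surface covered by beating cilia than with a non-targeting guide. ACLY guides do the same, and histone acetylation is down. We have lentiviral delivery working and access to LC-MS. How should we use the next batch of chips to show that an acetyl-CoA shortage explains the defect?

Spend most of the chips on repairing the citrate supply. Perfusing acetate over ACSS2-expressing cells looks simpler, but in airway cells with impaired citrate export you should expect no recovery and probably fewer cilia. Because ACSS2 raises total acetyl-CoA, your LC-MS could look reassuring while differentiation deteriorates.

1. Express SLC13A5 in the SLC25A1-repressed cells, since basal cells have very little of this citrate importer. Perfuse with and without pH-matched citrate, starting at induction. Confirm by LC-MS of washed cells that citrate gets in. Look for partial recovery that requires both transporter and citrate. Do not expect this to fix ACLY repression, because citrate must still be cleaved.

2. In other chips, restore wild-type SLC25A1 or transport-dead R282H from a promoter your guide does not target. Match their protein levels. Recovery with only the wild type implicates transport.

3. Measure acetate in the complete perfusate. Around 2 mM may already be saturating, in which case adding more tells you little.

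4. Ask separately whether the source matters. Cross ACSS2 or empty vector with added acetate or none, under both the SLC25A1 and non-targeting guides. Analyze these eight conditions with two-sided tests. Losses under the non-targeting guide would reveal harm from the bypass itself.

5. Harvest some chips about two days after introducing air for FOXJ1 promoter accessibility and H3K27 acetylation. At three weeks, measure FOXJ1 mRNA and stain for ciliated area, since video misses immotile cilia. Count goblet cells to detect a general differentiation block.

If citrate helps and acetate does not, your ACLY result completes a good case for dependence on citrate-derived acetyl-CoA. Describe separate pools as an interpretation, because whole-cell extracts cannot resolve them and excess ACSS2 may be harmful in itself. The size of any worsening has to come from your own chips.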